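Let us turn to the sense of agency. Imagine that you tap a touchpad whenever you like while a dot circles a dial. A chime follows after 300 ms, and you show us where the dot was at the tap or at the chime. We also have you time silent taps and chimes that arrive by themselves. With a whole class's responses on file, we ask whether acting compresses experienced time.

First fit everyone's individual trials, untrimmed, allowing for answers about the wrong event. Your baselines give us two bell curves, placed on a timeline starting at the tap. Each answer comes from the wrong curve with probability p, and otherwise from the right one. We estimate p, then use AIC to compare this mixture with unchanged baselines and with causal inference, where apparently related signals attract.

Why bother? Slips move each average inward by about p times the delay. One slip in twenty gives 15 ms, and in baseline-corrected averages that looks exactly like perceptual binding.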